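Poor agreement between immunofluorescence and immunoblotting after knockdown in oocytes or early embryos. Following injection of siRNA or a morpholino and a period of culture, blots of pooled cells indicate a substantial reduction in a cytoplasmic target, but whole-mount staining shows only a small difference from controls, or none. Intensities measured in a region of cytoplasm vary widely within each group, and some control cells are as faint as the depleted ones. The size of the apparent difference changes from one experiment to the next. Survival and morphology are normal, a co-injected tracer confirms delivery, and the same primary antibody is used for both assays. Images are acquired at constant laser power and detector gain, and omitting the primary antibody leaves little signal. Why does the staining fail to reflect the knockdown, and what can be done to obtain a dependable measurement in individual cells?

Most likely, the staining is limited by antibody supply or access. In such large cells, an abundant target can capture antibody before it reaches the centre, so brightness reflects permeabilisation and handling more than protein content. The next possibility is cross-reactivity, which a blot separates by size and a no-primary control cannot detect.

- Check equatorial sections first. A bright rim with a dim centre suggests limited supply or access. Try two- and fivefold more primary, titrate the secondary too, and use equal cell numbers in 50 to 100 µl with rocking overnight. For cytoplasmic lattice proteins such as PADI6 or MATER, however, a night in primary, or in buffer beforehand, can itself create a rim after formaldehyde fixation. Not every lab sees this, so check against freshly fixed cells stained for one hour at room temperature.
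- If staining remains uneven, compare 2% formaldehyde for 20 minutes followed by 0.5% Triton for 20 minutes with cold methanol fixation, or stain sections.
- If staining is even but unchanged by knockdown, test knockout cells or an antibody against another epitope. Signal in a true null means the antibody needs replacing.

For measurement, stain control and depleted cells in the same drop, distinguished by a fixable tracer. Image at matched depth without saturation, subtract background, and normalise to that drop's controls across at least three experiments. Trust the assay once it tracks the blot through a graded knockdown.

Failing that, quantify by blotting, which can work on single oocytes for very abundant proteins, and use the tracer only as evidence of delivery.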